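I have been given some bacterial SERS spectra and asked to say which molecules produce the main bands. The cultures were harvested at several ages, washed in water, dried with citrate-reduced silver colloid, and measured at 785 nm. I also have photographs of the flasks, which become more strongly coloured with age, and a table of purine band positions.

Such spectra apparently arise when drying releases whatever the cells held at harvest. A normally secreted pigment can therefore dominate despite washing, and my photographs cannot tell me when. In Pseudomonas aeruginosa, pyocyanin may dominate around 6 hours yet be insignificant at 3 hours and in blue-green 24-hour cultures. I will compare equally dense early exponential, late exponential and stationary samples with both pigment and nucleobase standards on the same colloid. Because release is inferred and timing varies by strain, I will also check the filtered final wash and supernatant from undried cell–colloid mixtures.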